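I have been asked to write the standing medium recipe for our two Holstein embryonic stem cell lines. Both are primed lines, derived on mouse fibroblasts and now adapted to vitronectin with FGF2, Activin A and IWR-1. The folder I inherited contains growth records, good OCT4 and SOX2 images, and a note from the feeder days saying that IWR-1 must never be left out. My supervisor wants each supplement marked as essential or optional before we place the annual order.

I could copy that note, but it describes cells on feeders. The fibroblasts probably supply the WNT that IWR-1 counters. On vitronectin with FGF2 and Activin A, bovine cells can keep OCT4 and SOX2 without it for at least four passages. Results differ between labs, so I need to check our lines.

My reference will be vitronectin and N2B27 with 1% low-fatty-acid BSA, 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1. I will split 1:5 to 1:10 every three to four days, seeding with 10 µM Y-27632. Flat monolayers alone will not worry me.

The deciding step is to divide each line four ways: IWR-1 alone, neither compound, 3 µM of the WNT activator CHIR99021 alone, and both. After four to five passages I will compare growth and stain for OCT4 and SOX2. Alongside, I will withdraw IWR-1 on feeders, where the markers should disappear.

On vitronectin, I expect marker loss only with CHIR99021 alone. That would tell me that the cells still respond to WNT, that our inhibitor works, and that the basal culture supplies too little WNT to matter. Withdrawal alone could not establish all three. If the markers fade with neither compound, I will keep IWR-1 and look for leftover feeders or endogenous WNT activity.

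The growth factors get separate dropouts. I expect death after about two passages without FGF2, and differentiation without Activin A.

At best, I can then mark IWR-1 as optional for short feeder-free work, since the evidence goes no further. Permanent removal must wait for checks of long-term stability, karyotype and differentiation capacity, and it stays in for derivation and feeder culture. The feeder explanation is also only an inference. To test it, I would match Activin A across conditions and try feeder-conditioned medium with and without IWR-1.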